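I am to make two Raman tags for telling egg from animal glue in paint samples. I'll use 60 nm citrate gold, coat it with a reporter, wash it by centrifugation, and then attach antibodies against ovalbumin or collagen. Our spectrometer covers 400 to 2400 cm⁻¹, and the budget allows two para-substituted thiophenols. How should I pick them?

Whatever I choose as a label will also become the particle's surface. Particles held apart by like charges can clump when a new coating strips those charges away, so a choice about signal is also a choice about survival.

Here citrate supplies the charge and the thiol evicts it. If I shop by spectrum alone, I could spend the budget on two compounds that leave no dispersed gold to conjugate.

My instinct would be to favour water-loving groups, but the known behaviour of this colloid contradicts it. Hydroxy and amino precipitate it, and methoxy costs most of it at the spin. Stability tracks the Hammett constant, σp. Electron-withdrawing groups keep the surface negative, probably because more of the reporter binds as thiolate.

So I'll shortlist nitro (0.78), cyano (0.66) and trifluoromethyl (0.54), and only then compare bands. Nitro at 1336 cm⁻¹ and cyano at 2225 cm⁻¹ both fit our range. For each, I'll add 2 µL of 2 mM reporter to 1 mL of colloid in 2 mM borate, pH 8.5, and rotate for five minutes. After spinning and resuspending, I want a red suspension whose absorbance near 539 nm matches an uncoated control's.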